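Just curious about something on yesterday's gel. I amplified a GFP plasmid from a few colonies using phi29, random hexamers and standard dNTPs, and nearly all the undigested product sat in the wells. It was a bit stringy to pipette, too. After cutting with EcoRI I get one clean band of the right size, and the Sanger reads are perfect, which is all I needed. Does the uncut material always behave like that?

Yes, that's normal. Phi29 travels around the plasmid many times, making long tandem copies, and the hexamers prime again on those new strands. The result is a huge, branched tangle of DNA that barely enters agarose and is stringy for the same reason genomic DNA is.

EcoRI cuts once in each repeat, releasing the plasmid-length pieces that make your clean band. With perfect reads as well, there's nothing to change.

If it's ever awkward to pipette, dilute it three- to fivefold in water and mix well before taking a sample.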